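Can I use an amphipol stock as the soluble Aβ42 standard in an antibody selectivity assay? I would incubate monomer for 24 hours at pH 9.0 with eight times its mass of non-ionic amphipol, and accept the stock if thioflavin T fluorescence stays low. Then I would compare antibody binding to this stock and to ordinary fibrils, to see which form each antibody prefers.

Best answer: Don't accept it on fluorescence. That recipe produces abundant visible fibrils with very little thioflavin T signal, so a fibril-specific antibody could appear to recognize soluble peptide. Whether the polymer blocks the dye or actually reduces fibril mass is unresolved.

Image the stock beside a polymer-free control. Dilute to 15 μM, adsorb 5 μL on a glow-discharged carbon grid for one minute, stain with 0.75% uranyl formate for one minute, and inspect several fields by electron microscopy. If you see fibrils, as you should expect to, choose another soluble standard.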